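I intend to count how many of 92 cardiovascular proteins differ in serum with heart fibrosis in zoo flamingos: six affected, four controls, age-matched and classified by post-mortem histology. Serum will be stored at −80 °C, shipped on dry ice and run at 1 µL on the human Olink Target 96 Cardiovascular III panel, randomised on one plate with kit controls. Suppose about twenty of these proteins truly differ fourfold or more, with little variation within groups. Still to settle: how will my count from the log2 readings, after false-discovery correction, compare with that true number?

My count will probably fall far below twenty, to a handful at most and possibly zero.

The main question is whether antibodies raised against human proteins will recognise the flamingo versions. That would be a modest concern in a chimpanzee, whose proteins are nearly identical to ours, but birds and mammals separated roughly 300 million years ago. Many secreted proteins have diverged substantially, and some panel targets lack a clear avian counterpart. Olink also needs two antibodies to bind the same molecule, so losing either site removes the signal. A few conserved proteins may work, but most assays should read near background in both groups, however large the true difference.

Fourfold changes are two log2 units and, with little variation, would be detectable by t-test in six versus four birds if the assays worked. Kit controls can pass regardless, because they do not test recognition of flamingo proteins.

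A low count would therefore say little about fibrosis. I should use serum mass spectrometry with a flamingo or related avian sequence database instead.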